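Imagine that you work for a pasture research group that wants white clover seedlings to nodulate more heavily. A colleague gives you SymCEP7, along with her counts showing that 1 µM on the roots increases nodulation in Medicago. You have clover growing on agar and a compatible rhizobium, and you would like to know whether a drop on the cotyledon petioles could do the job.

The usual move is to borrow her concentration, and its flaw is that her dose had a barrier to cross. Most root-applied peptide stays outside the endodermis. A petiole drop bypasses that barrier, which probably explains why Medicago shoots need so little. There, 10 pM to 10 nM gives extra nodules, 100 nM does nothing detectable, and her 1 µM gives fewer and later nodules. You could reject a useful peptide by applying too much.

Now, 10 nM promotes nodulation in white clover too, but we don't know where inhibition begins. So run water alongside tenfold steps from 1 pM to 1 µM, with about 24 plants each, on sloped, nitrogen-free agar. Put 10 µl on four-day-old seedlings and replenish it daily for five days, keeping shoots and droplets off the medium.

Begin no later than inoculation. Roots need two days' head start, whereas shoots can start that same day. Waiting another day seems to lose the benefit, but that rests on slim Medicago evidence, so check with a late group.

Count early and at two weeks, test each dose against water in both directions, and repeat the experiment.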